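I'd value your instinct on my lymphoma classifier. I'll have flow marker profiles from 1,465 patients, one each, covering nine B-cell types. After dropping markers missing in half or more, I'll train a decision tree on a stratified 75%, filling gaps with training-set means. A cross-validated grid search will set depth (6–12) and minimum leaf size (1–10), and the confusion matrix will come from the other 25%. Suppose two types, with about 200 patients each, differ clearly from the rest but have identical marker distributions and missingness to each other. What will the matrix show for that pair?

Your tree should readily separate that pair from the other seven types, but once it has, nothing remains to tell one from the other. Mean imputation won't create a clue, since their missingness is identical and both receive the same fill values.

The risk I'd consider is overfitting. With depth up to 12 and leaves as small as one patient, the tree can split the pair on chance quirks and look convincing in training. To mislead your matrix, though, those quirks would have to carry into the test set. Each patient appears once, and both imputation and tuning use only training data, so they won't. Noise splits just change which patients get which guess.

Expect a two-by-two block of mutual confusion, with about 50 test patients per row and little spill into other types. Of those 100 patients, about half will be correct, roughly 40–60 by chance. If the tree makes many noise splits, you'll see something near 25 in each cell. If it keeps the pair in one or a few large leaves, most of both types may receive the same label, giving one high recall and the other low. Either way, the two rows will look alike and their recalls will average about 50%, correctly showing that these markers can't distinguish them.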